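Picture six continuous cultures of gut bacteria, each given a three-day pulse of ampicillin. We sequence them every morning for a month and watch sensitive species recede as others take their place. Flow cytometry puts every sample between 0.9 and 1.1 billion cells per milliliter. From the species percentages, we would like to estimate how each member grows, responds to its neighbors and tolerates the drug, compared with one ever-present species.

A hasty verdict would throw out usable growth estimates just because an antibiotic was involved. Remember what causes the trouble. When totals divided by their mean have a variance approaching or exceeding 1, relative and absolute Lotka-Volterra fits can disagree completely on growth, much less on interactions, and least on drug effects.

Now look at our cell counts. They stray only about a tenth from their average, giving a variance of roughly 0.01 at most. Constant load is a sound approximation here. We therefore fit the log-ratios as usual and interpret growth, along with everything else, against our reference species.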